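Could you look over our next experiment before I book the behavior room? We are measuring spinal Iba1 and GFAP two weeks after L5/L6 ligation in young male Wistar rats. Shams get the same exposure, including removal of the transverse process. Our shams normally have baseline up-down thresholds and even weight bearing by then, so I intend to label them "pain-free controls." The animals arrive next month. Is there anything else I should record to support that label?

Yes, record how intensely they react to strong forces. Up-down testing stays near threshold and counts only withdrawals. After bone removal, a sham can pass both your tests at two weeks while its operated-side paw remains hyperalgesic. The evidence is limited and other labs' results are mixed, so use this plan to find out whether yours do.

1. Add age-matched naive rats to your order. Test both hind paws in all groups before surgery and on day 14.

2. Apply ascending plantar filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Continuing beyond withdrawal is the essential change. Note any force that passively lifts the paw.

3. Score no response as 0, slight contraction without movement as 1, withdrawal as 2, moving the body away as 3, and licking or biting as 4. Average by filament, and interpolate the threshold at 1.2.

4. Calculate the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Use identical limits and force scales for both sessions.

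5. Subtract the preoperative area from the endpoint area and set negatives to zero. Inspect signed values too, since flooring raises even the naive mean.

6. Compare operated-side scores across the three groups with Kruskal-Wallis and Dunn's tests. Ligated rats should score high, and opposite paws should show no excess. Report thresholds and weight bearing separately.

7. Claim recovery only if the sham-naive confidence interval excludes a meaningful excess, based on naive test-retest variability. A small cohort can easily miss a difference.

If an excess remains, write "surgical controls" or consider a four-week endpoint. Stain naive cords regardless, because residual surgical effects might narrow your glial differences, although that is unproven. I would avoid "pain-free" anyway, since this procedure measures neither spontaneous nor wound-site pain.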